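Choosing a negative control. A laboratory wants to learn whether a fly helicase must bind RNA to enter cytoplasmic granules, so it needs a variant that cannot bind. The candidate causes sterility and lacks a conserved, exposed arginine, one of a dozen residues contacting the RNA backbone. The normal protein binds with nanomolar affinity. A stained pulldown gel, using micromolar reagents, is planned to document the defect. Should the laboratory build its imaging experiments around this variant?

A pulldown band consists of protein that bound during incubation and then survived washing. The fraction bound is [S − sqrt(S² − 4PR)]/(2P), where P is total protein, R is total RNA sites, and S = P + R + Kd. Without rebinding, a share exp(−koff × t) survives washes of duration t, given dissociation rate koff.

Both terms can stay high when eleven of twelve contacting residues remain. At 1 µM protein and 2 µM sites, even a Kd weakened to 100 nM leaves 92% bound. The candidate will therefore probably give a nearly normal band, and it should not be adopted as a nonbinding control. Sterility does not qualify it, because an exposed arginine may have other jobs. If this variant entered granules, the laboratory could wrongly conclude that RNA binding is dispensable.

Better candidates lack several contacts, or a buried or base-specific one. Because reports on single substitutions disagree, verify each candidate by gel-shift titration against trace RNA, and confirm that it folds, before imaging.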